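Antigen-coated beads let an immunologist measure many antibodies in one serum sample. Over weeks of refrigeration, however, some signals climb and others sink, probably because the attached proteins are unstable. A known serum on every plate exposes the drift.

Nasal swabs carry viral RNA to a testing laboratory, along with enzymes that can destroy it on the way. Collecting into a protease keeps the RNA stable for days, probably by digesting those enzymes. In both cases, waiting can change the material before anyone uses it.

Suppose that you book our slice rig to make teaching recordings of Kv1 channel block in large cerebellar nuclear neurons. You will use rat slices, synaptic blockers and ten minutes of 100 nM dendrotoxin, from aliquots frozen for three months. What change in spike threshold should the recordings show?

Your reagent also has a long wait behind it, and stored molecules need not stay as they were prepared. Like the beads or the RNA, the toxin may no longer match its label. Expect possibly a reduced shift or none, wrongly teaching students that these channels hardly matter.

Limited evidence suggests that dendrotoxin can weaken within weeks even when correctly frozen, for unknown reasons. Bring stock under about four weeks old, or first confirm on our rig that your batch increases spontaneous inhibitory currents in Purkinje cells. Active toxin lowers threshold by only about 1.5 to 4 mV, which depolarization can hide, so inject steady current to restore the control interspike voltage before comparing spikes.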